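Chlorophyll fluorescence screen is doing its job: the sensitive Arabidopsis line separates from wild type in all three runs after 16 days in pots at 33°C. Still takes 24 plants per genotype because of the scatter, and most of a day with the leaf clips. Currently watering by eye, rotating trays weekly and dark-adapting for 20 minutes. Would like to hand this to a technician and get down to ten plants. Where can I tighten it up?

Watering is where I'd start, because small differences in pot moisture matter at 33°C. Fill identical pots with the same weight of compost and water daily to a target weight, around 70 to 80% of drained capacity. Transplant seedlings of matching size, mix both genotypes in every tray, and rotate two or three times a week. Log humidity and hold it steady at the level of your successful runs. If wild type also grows poorly, try a tray at 80% or more, since dry air can limit growth at this temperature, and check that the lines still separate.

Next, standardise the measurement. Use the same leaf position, avoid the midrib, make sure the leaf fills the aperture, and fix the instrument settings and time of day. Twenty minutes of dark adaptation is usually fine for Fv/Fm, provided it's consistent. Stagger the clips a minute apart, or darken a whole tray and measure under dim green light. An imaging fluorometer, if you can borrow one, would save the most time.

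Check whether ten is realistic using your existing runs. Ten per genotype gives about 80% power at the 5% level if the difference is 1.3 standard deviations, and about 90% at 1.5. Averaging two leaves per plant helps if much of the scatter is within plants.

Have the technician do one run with 24 under the new routine, analysing with tray as a block, and reduce numbers if the scatter allows. Give them a one-page protocol with target weights, a leaf photograph and exclusion rules.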